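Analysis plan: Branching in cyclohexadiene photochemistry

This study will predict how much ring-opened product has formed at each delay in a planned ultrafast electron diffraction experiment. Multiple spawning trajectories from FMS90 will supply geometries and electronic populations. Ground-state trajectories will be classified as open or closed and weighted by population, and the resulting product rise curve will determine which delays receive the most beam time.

Delays will be chosen from runs with omax = 0.5, checked against 0.4 and 0.6 using shared initial conditions. We will not seek convergence by increasing omax, because spawning requires both |S(parent, child)| > omax at the spawning point and |S(child, existing)| < omax after back-propagation. Settings near 0.9 obstruct the former and settings near 0.1 the latter. Either can postpone ground-state arrival and shift our measurement window too late. Slower product formation at such settings will be considered a likely artifact and excluded from the timing uncertainty.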